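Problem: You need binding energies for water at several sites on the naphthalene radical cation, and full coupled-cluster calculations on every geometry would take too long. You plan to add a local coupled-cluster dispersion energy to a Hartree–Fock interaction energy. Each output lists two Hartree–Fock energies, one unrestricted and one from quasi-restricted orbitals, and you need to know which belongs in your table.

Most people first try the quasi-restricted (QRO) energy, because the dispersion step uses those orbitals. In this scheme, called HFLD, only dispersion needs a restricted determinant. Dispersion barely changes with the reference, so your choice matters mainly in the Hartree–Fock term. For aromatic radical cations with water, QRO energies can cost roughly half a kcal/mol or more in accuracy.

Use the unrestricted (UHF) energies, computing each fragment in the full basis of the complex:

ΔE_int = E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp(QRO)

Keep this choice even if UHF has served you badly in MP2, since that failure does not carry over to HFLD.

Next, read ⟨S²⟩ for the complex and the cation. A doublet should give 0.75. If either exceeds that by more than about 0.2, which is only a rough warning level, also compute totals with QRO and restricted open-shell (ROHF) energies, because these may then be better. The evidence for preferring UHF is limited, so check one site against DLPNO-CCSD(T), especially if the totals disagree.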